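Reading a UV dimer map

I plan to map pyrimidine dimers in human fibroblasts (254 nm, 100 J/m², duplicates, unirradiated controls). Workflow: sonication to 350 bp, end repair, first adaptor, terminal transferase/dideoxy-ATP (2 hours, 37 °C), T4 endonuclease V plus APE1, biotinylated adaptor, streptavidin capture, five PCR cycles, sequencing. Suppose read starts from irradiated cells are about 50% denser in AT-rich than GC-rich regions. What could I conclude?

Follow a dimer from the moment it forms. At 254 nm, TT is the most productive site, followed by TC and CT, with CC the weakest. Your dose gives roughly one dimer per few kilobases, so most 350 bp fragments have none and few have two. With prompt harvesting, little is lost to repair. Dimers survive sonication and end repair, and although their cytosines can deaminate during the warm incubations, the ring remains and T4 endonuclease V still cuts. The 6-4 photoproducts are left behind.

Blocking is where false signal could enter. Any 3′ end that escapes dideoxy-ATP could take the biotinylated adaptor, as could an abasic site cut by the enzymes. Undamaged fragments outnumber damaged ones, so this deserves a look. However, a thorough block at this dose should leave true lesions dominant, and background would have to be both abundant and AT-biased to create your pattern. It would also show in the unirradiated controls, whereas real signal gives a higher library yield and a strong dipyrimidine excess immediately beside the read start, on the opposite strand.

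After cleavage, the damaged bases stay on the other piece of DNA, so the captured strand amplifies without a lesion in its path. Cuts very near an end are lost as unmappable inserts, largely regardless of composition. Capture and five PCR cycles can add some composition bias, but hardly 50% across ordinary genomic regions.

You could conclude that AT-rich regions really acquire more cyclobutane dimers per kilobase, most likely because they contain more TT. As a rough check, going from 45% to 65% AT doubles TT frequency, and including the weaker dipyrimidines brings the expected excess to around 50%. To claim any further effect of chromatin or susceptibility per site, first normalize each dipyrimidine class to its mappable frequency in those regions.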